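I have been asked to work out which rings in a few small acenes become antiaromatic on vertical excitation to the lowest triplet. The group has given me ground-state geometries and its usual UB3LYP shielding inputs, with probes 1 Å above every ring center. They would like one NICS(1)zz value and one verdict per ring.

My worry is the weakly positive rings. For these triplets, UB3LYP lands around 10–30 ppm above full π-space CASSCF, so a reading of +10 could belong to a nonaromatic ring. Checking ⟨S²⟩ won't protect me, because the bias persists without spin contamination.

I'll therefore use CASSCF-GIAO with the entire valence π space wherever I can afford it. Elsewhere I'll pair UB3LYP with UHF, which usually leans toward aromaticity, on the same geometry and basis. Agreement earns a label. Modest values on either side of zero get "probably nonaromatic," with both numbers shown.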